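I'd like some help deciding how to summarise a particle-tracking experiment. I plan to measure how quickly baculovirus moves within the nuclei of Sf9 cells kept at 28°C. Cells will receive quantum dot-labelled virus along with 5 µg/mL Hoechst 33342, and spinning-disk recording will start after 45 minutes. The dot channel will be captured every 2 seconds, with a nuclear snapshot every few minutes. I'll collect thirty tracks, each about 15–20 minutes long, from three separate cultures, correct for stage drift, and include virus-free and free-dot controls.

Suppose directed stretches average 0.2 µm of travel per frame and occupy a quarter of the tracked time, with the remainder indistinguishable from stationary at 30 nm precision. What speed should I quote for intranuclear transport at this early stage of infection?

Let's put the numbers on the board. We have 0.2 µm every 2 seconds, or 0.1 µm/s, during directed stretches. These occupy a quarter of the time, so the overall average is 0.025 µm/s. With 30 nm precision, the error on a step is roughly 40 nm, which inflates a 200 nm step by only a few percent. We should count the pauses as zero, since summing their jitter would create false travel.

Could we be watching dying cells? Hoechst at 5 µg/mL is about 9 µM, an ordinary live-staining dose, and recording ends roughly 65 minutes after addition. Each track involves only a handful of nuclear exposures. Serious toxicity generally takes hours or much more violet light, so it is unlikely to set this speed.

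Next we compare distances. Each track includes about 225 to 300 seconds of movement, giving 22 to 30 µm of path in a nucleus roughly 10 µm across. The particles must therefore turn repeatedly, and we are measuring speed along the path, with any turns between frames or unrecorded vertical travel making it somewhat low.

The larger question is whether those paths are inside the nucleus. Nucleocapsids can arrive within an hour, but they shed their envelope in endosomes, so an envelope-bound dot would be left outside. Cytoplasmic nucleocapsids also move on actin at roughly this speed, whereas prominent nuclear actin assembly comes much later. With a capsid-associated label, an optical section of about 1 µm can distinguish the nuclear interior well, provided we exclude tracks skimming its surface.

For capsid-labelled particles clearly within that interior, we should quote about 0.1 µm/s (6 µm/min) during directed movement, occupying 25% of tracked time, at 28°C with 2-second sampling. We can add 0.025 µm/s (1.5 µm/min) as the average including pauses. If the dots label only the envelope, neither figure should be called intranuclear.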